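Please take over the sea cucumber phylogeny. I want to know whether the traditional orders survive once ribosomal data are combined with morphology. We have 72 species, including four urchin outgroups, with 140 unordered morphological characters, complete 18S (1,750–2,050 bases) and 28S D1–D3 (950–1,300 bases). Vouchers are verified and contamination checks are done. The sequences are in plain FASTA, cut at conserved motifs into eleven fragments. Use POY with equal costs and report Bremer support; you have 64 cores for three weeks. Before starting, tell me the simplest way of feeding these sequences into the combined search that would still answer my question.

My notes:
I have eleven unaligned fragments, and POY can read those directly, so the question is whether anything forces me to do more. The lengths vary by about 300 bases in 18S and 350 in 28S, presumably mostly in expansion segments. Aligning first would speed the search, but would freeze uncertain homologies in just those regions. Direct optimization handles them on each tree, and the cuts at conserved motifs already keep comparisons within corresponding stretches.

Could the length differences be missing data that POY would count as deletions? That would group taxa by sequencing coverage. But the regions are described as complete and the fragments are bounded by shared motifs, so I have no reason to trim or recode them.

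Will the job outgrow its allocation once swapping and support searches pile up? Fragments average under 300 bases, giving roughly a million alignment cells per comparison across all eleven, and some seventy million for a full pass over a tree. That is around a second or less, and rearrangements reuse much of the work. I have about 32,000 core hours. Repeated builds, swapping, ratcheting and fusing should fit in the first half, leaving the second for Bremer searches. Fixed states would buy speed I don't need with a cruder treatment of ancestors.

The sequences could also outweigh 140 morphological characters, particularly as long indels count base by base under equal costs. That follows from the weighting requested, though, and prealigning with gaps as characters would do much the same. But could the influence run the other way? The orders were defined on morphology, so the sequences test them only if they can disagree. Direct optimization chooses alignment and tree together to minimize total cost, morphological steps included. With hundreds of bases of length variation, nucleotides can shift to make the morphological tree cheaper. An order might then survive because conflict was absorbed into the alignment, and Bremer values would not reveal it. I can't tell how much this would happen here, but the bias points toward the very hypothesis under test.

So homology should come from independent evidence wherever possible, and rRNA secondary structure supplies that. I'll reply that the fragments need one preparatory step, alignment to structural templates. Regions that align confidently across all 72 species go in as prealigned, with gaps as a fifth state. Only ambiguous loops and variable stems go in as separate unaligned fragments, with non-homologous helices kept apart. I'll add morphology, use equal costs and report Bremer support. Since morphology can still influence the ambiguous pieces, I'll also run the molecules alone and look for strong clades that vanish on combination.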